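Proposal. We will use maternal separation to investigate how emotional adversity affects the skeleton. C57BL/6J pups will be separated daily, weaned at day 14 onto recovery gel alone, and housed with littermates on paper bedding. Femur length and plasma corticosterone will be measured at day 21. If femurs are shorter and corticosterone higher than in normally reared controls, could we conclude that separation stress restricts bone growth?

Review. The treated group also receives a simpler diet, whose adequacy is assumed. Living things can have fuel available and still lack the materials for growth, and their poor performance is then blamed on whatever is under study. Gut bacteria kept in diluted fecal liquid, for example, appear not to copy their DNA until rich broth is added, probably because the liquid cannot support them.

Your gel may be that liquid. If it is low in protein and lacks vitamins, pups fed on it will tend to be lighter and have higher corticosterone, whereas separated pups on moistened chow stay near control values. Malnutrition is a plausible explanation, and I suspect it would shorten femurs too. Your design could thus exaggerate the harm of separation, and would not support the conclusion.

Please check the composition sheet and switch to moistened complete chow. Add unseparated pups weaned at day 14 onto that same food, use several litters per group, and plot corticosterone against weight within each diet and sex. Do not power the revised experiment on a fraction of a gel effect, because on chow the resting hormone rise may be absent altogether.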